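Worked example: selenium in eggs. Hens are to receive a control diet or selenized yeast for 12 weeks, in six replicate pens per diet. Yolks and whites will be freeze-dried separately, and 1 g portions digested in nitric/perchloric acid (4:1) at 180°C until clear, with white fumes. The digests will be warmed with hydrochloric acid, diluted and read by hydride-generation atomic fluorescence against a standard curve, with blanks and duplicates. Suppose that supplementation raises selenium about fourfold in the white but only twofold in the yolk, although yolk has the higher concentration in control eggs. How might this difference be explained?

Nitric and perchloric acids convert organic selenium to inorganic forms, and hydrochloric acid reduces selenate to the selenite that generates the hydride. Selenium can escape if a digest chars or dries, but stopping at clear, white-fuming liquid keeps it oxidised and retained. Blanks reveal contamination, and any proportional difference in recovery between yolk and white cancels when each is compared with its own control. The fourfold and twofold rises can therefore be read biologically.

Selenized yeast supplies mainly selenomethionine, which hens incorporate into proteins in place of methionine. The solids of egg white are mostly methionine-rich protein made in the oviduct, so their selenium content closely follows selenomethionine intake and rises steeply from a low baseline. Yolk receives selenium in liver-derived proteins, including selenoproteins whose production is regulated and levels off once intake is adequate. It is already comparatively rich in controls, so added selenomethionine produces a smaller proportional rise. The absolute gain in yolk may still be as large: doubling four units adds more than quadrupling one.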